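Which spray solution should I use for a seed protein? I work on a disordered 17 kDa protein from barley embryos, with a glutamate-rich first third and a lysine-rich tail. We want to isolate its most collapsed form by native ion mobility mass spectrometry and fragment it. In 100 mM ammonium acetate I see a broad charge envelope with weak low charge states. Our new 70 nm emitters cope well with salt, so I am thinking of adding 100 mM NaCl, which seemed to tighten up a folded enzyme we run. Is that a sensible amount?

Leave out the NaCl and reduce the ammonium acetate as well. Your acidic region and basic tail can attract each other and draw the chain together. Dissolved ions screen that attraction, so the protein opens in solution and sprays as more extended, more highly charged ions. Any tightening by sodium adducts is too small to compensate.

1. Plot charge along the sequence to confirm that the opposite charges are grouped into regions.

2. Calculate I = ½Σcᵢzᵢ² from the concentration and charge of every ion, volatile ones included. Your present solution is 100 mM, and your proposal is 200 mM. Start near 20 mM ammonium acetate alone, provided the protein stays soluble. This is the change that matters most.

3. Test any other buffer chemistry separately. Tris-HCl may favour compact forms and phosphate may favour open ones, in ways that ionic strength alone does not predict.

4. Hold emitter size and gentle source settings constant, and record mobility for all charge states. Normalise each collision cross section (CCS) distribution to unit area, multiply it by that state's share of the spectral intensity, and add the results. Compare the mean CCS and compact fraction across replicates. Looking at one state would hide movement between states.

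5. Isolate an intense, low-charge ion whose measured mobility is compact.

The evidence for this behaviour comes from a single disordered protein, so check yours at 20 and 100 mM. If the shift arises in solution, a folded protein of similar mass should not expand, and CCS within a charge state should barely depend on adduct count. With enough material, look for slower NMR diffusion at higher salt. Chains dominated by like-charge repulsion or specific metal binding can behave oppositely. Finally, sprayed ions are kinetically trapped, so report relative population shifts rather than exact solution structures.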